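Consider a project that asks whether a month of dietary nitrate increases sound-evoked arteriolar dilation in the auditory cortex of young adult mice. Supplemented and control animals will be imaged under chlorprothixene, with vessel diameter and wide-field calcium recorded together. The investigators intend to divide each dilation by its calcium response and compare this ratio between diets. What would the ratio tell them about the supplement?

Start with how the two signals arise. Sound activates neurons, producing a calcium response C, and nearby arterioles widen by a fraction D. The ratio is R = D/C.

Now let sedation multiply calcium by a and dilation by b. The measured ratio becomes (b/a) × R, so the drug cancels only if a equals b.

Under chlorprothixene, a is close to one while b is far smaller. Normal calcium thus reveals nothing about b, and both diets may yield responses too small to distinguish. Nor can a standard b be assumed, since example recordings have not fixed its value and results are mixed across laboratories.

It follows that b must be measured locally. In a few mice, record resting diameter and dilation in the same arterioles awake, under chlorprothixene and under 1% isoflurane, on separate days. Divide each drugged dilation by its awake counterpart.

About 1% isoflurane provides dilation when awake work is impossible, but enlarges and delays it and alters neuronal responses. To learn how nitrate affects normal coupling, compare the diets awake.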